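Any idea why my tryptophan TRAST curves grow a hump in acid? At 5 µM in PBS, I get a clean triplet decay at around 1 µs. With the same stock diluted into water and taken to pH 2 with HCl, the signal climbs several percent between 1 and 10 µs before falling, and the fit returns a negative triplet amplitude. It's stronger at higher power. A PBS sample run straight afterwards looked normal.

The hump most likely comes from slow proton exchange, because your acid sample has no buffer. Excitation probably lowers tryptophan's carboxyl pKa, turning dim cations into brighter zwitterions. Without buffer this takes microseconds to settle, so the rise masks the triplet dip, which is already smaller in acid. The negative amplitude is just your model accommodating that rise, and the normal PBS run largely clears the instrument.

Remake the sample in 40 mM HEPES (0.477 g per 50 mL), titrating to pH 2 with HCl before making up to volume. Even this far from its usual range, it speeds proton exchange enough to make the rise negligible. Run a 0 to 40 mM series at your highest power and confirm that the shape stops changing, since a residual rise can hide within a decay. You also removed the salt, so include HCl plus 150 mM NaCl at pH 2. If NaCl works too, match ionic strength.

If buffer doesn't help, run a blank at the same power to exclude background. Then lower the duty cycle tenfold and stir or flow the sample. If the hump shrinks, photoproducts are accumulating, so keep those settings and use fresh aliquots.

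Fit three powers globally, adding a rising component only if the hump persists. Use a fluorescence lifetime near 1 ns at pH 2, since the neutral 3 ns would underestimate intersystem crossing. Only quote a triplet rate if you can resolve a dip that deepens under argon.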